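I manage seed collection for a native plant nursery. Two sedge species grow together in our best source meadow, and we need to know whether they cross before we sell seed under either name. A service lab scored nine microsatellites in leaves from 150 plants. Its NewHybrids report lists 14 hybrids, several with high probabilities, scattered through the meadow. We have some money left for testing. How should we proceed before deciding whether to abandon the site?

Microsatellites are scored by length, and repeated mutation can give two species the same lengths without any crossing. Across only nine loci, some pure plants will look mixed by chance, even with high probabilities. NewHybrids can misclassify something like a tenth of pure individuals, so a meadow without hybrids could produce your report. That estimate has a slim basis and may not transfer to sedges. Diagnostic loci or stricter cutoffs may do better.

1. Collect pure references of both species, from stands close to the meadow and far away.
2. Have the lab simulate parentals, F1s, F2s and backcrosses from them and analyze these exactly as it did your plants. Calculate f, the share of simulated parentals labeled hybrid. This is the crucial comparison: if 14 lies within the uncertainty around 150 × f, crossing has not been established.
3. Run Structure with K = 2 and compare plant by plant. Structure can overlook true hybrids, so plants flagged only by NewHybrids stay undecided.
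4. Reanalyze with and without the references, and on subsets of plants. Put little trust in labels that shift.
5. Spend the remaining money on thousands of SNPs for the 14 and the references. Recent hybrids should have mixed ancestry and sit between the species on the principal component that divides them.
6. To distinguish current crossing from ancient exchange, include meadow plants of both species and an outgroup. Order them as distant species A, meadow A, meadow B and outgroup. Compute D = (ABBA − BABA)/(ABBA + BABA), where ABBA counts derived alleles that B shares with meadow A alone, and BABA those it shares with distant A alone. Test significance with a block jackknife. Ongoing local gene flow predicts positive D, while equal sharing suggests older exchange or none.

For now, record the plants as putative hybrids. If SNPs show no admixture, strong isolation is supported and the report is no reason to leave the meadow.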